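Dear Tomas,

Counting side roots is supposed to tell you whether a treatment alters branching. After seedlings are shifted to the inhibitor fluridone, though, extra branches appear above the point the tip had reached, and fewer below it. Add the zones and the surplus can fill the deficit, as it can whenever contrary responses share one tally.

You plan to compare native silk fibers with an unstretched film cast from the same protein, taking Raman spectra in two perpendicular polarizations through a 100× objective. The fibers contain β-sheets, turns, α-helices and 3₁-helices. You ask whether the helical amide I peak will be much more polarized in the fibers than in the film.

That peak, at 1658 cm⁻¹, is your tally. Helices lying along the fiber supply a surplus in the parallel spectrum if they are α, and a deficit if they are 3₁. With comparable contributions, aligned fibers would look as random as the film. Silk probably can behave this way, although the evidence is slim.

You can't divide the peak into zones, but amide III balances at a different mixture. Fit both polarizations jointly over 1150–1750 cm⁻¹, including its 1266 and 1241 cm⁻¹ components and the helical 1416 cm⁻¹ band. Hidden alignment should polarize these in the fibers alone, though β-sheets could explain 1241. Don't call the fibers' helices random unless all three are convincingly unpolarized as well.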